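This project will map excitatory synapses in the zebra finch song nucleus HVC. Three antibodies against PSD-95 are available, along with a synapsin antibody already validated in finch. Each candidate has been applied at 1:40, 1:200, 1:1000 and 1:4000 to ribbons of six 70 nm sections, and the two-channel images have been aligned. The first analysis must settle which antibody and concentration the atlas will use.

**Detection.** Each channel will be converted to p = Φ((intensity − mean)/SD), using its own image statistics and the standard normal cumulative distribution Φ. We will multiply probabilities over 0.2 × 0.2 µm, require signal in two consecutive sections, and combine PSD-95 with synapsin within 0.6 µm. A cutoff of 0.9 will be checked visually and then locked.

**Outcomes.** Density will be detected synapses per volume. Synaptic fraction will be detected synapses per PSD-95 punctum.

**Decisions.** Density will determine each antibody's dilution. We will dilute only as far as density holds, unless fraction improves substantially. We will then rank the antibodies by fraction, breaking ties by density.

**Rationale.** We will not search for a peak in fraction. A sound antibody can keep nearly the same fraction across a hundredfold dilution while finding several times fewer synapses, because puncta vanish both at and away from synapses.

**Limits.** That expectation rests on sparse mouse evidence, so we will plot both outcomes against dilution in finch. A high fraction will not exclude cross-reactivity.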